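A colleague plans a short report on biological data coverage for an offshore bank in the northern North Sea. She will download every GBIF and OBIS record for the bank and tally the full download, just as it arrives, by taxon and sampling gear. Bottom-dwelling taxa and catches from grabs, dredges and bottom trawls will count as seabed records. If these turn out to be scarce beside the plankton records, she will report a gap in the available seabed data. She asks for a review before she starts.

The plan is sound, and the conclusion would follow from the counts.

There is a situation in which I would question it. When pooled records from northern European seas are compared with bathymetry pixels roughly 100–500 m wide, about half of those with a depth lie below the seafloor, and very few of the survivors are classed as benthic. Results differ between labs, so anyone using that filter should count its losses on a sample of their own records. A shortage of benthic records after such filtering is not enough to show that the seabed is poorly sampled.

Her counts, however, come from the whole download. She recognises seabed records by the organism and the gear, and no record has to agree with a grid to be counted. A grab sample with an awkward depth stays in, as does one with no depth at all. If seabed records are scarce in her table, no filter of hers could have made them so.

She can follow the usual steps:

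1. Save the download with its date, search terms and the boundary of the bank.
2. Group the taxa into known bottom dwellers, other taxa and those that cannot be assigned.
3. Group the gear into seabed gear, water-column gear and unstated gear.
4. Tabulate taxon group against gear group, and confirm that the cells add up to the size of the download.
5. Give the number and share of seabed records, showing the unassigned records alongside them.

Her proposed wording is also right, because it describes what these databases make available for the bank. Adding a bathymetry comparison would contribute nothing to that question. She should run the tally as planned and, if the seabed counts are low, report the gap.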